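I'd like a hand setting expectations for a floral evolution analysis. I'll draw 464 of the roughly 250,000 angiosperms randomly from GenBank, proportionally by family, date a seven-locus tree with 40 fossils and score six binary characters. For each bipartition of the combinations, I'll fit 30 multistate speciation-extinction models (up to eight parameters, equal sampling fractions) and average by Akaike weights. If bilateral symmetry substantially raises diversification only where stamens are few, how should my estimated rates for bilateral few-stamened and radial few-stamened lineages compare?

Your model-averaged net diversification rate should be higher for bilateral few-stamened lineages than for radial few-stamened ones. Expect the direction to be more dependable than the size of the gap, and net diversification to be better estimated than speciation or extinction separately.

Because you partition character combinations, the analysis can represent this interaction. A partition separating bilateral, few-stamened flowers from the rest puts your two groups in different rate classes, and a substantial effect should give it and similar partitions much of the Akaike weight. Any weight on models that pool the two groups will pull their averaged rates together, so the estimated advantage may be somewhat smaller than the real one.

The figure that gives pause is 464 out of 250,000, or about 0.2% of species. Such a tree misses most recent splits, which widens uncertainty, particularly for extinction. To systematically erase or reverse the contrast, though, sampling would need to underrepresent bilateral few-stamened species severely relative to radial ones. Drawing randomly in proportion to family size keeps large radiations such as orchids represented in line with their richness, and limits the effect of GenBank's uneven coverage. Equal sampling fractions are therefore a reasonable approximation, and several hundred tips with at most eight parameters should carry a large effect.

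You should see bilateral few-stamened lineages ahead, with radial few-stamened lineages nearer the background rate and fairly broad intervals around both.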